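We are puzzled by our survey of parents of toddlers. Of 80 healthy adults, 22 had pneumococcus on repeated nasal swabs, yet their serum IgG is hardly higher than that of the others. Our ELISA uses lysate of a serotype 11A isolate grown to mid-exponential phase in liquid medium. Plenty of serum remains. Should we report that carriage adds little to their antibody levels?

Hold that conclusion until you have tried a second coating. Pneumococci in the nose grow as biofilms, so liquid-culture lysate can underdetect carriage antibodies and blur group differences.

Check your isolate by crystal violet staining, and include a strong biofilm former if it performs poorly. Prepare lysates identically from 24-hour adherent growth and mid-log cells, coat each at 2 µg/mL, and compare all 80 sera on both, with negative controls.

Human data are scarce, and your noncarriers have probably carried before, so the groups may still match. Report both results.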